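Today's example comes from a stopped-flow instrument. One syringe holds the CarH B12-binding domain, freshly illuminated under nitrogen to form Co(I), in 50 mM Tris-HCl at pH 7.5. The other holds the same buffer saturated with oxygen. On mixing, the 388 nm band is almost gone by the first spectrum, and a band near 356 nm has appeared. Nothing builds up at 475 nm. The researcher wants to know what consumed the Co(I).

Assign this loss to oxidation by oxygen, and keep the buffer you have. Now, when would I tell you otherwise? I would hesitate if you had an anaerobic sample drifting to Co(II) over tens of minutes. On that timescale the buffer matters, because CarH loses Co(I) faster in Tris than in phosphate, and you would need to compare them before crediting the rate to the protein.

But look at the second syringe. It is saturated with oxygen, which takes this Co(I) to Co(III) in roughly a millisecond. A process needing about an hour makes no appreciable contribution in that interval. The product agrees, since Co(III) absorbs at 352–359 nm and no Co(II) accumulates. Phosphate would not rescue this sample.

So proceed as usual. Mix against degassed buffer as your control, confirm that the starting Co(I) band survives, and record the oxygen concentration after mixing, along with the buffer, pH and temperature. If the reaction is essentially finished within the instrument's dead time, report an upper limit on the lifetime instead of fitting a rate.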